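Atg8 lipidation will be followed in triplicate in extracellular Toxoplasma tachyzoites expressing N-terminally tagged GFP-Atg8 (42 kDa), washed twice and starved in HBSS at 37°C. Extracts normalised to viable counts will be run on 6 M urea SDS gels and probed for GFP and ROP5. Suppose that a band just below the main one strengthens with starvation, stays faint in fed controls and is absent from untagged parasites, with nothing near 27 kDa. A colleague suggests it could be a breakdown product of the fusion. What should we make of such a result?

Your colleague's suggestion can be weighed by comparing the sizes each explanation predicts. The fusion is about 27 kDa of GFP plus 15 kDa of Atg8. Phosphatidylethanolamine adds only about 0.7 kDa, but the lipidated form runs faster in urea gels, by roughly the equivalent of 1 to 3 kDa. That is where your band lies. Degradation usually removes the linker and Atg8 while leaving the resistant GFP core, giving a band about 15 kDa lower, which you do not see.

To mimic lipidation, a protease would have to remove only some 10 to 25 residues, do so mainly during starvation, and stop without producing free GFP. That is possible, but less likely than the known behaviour of Atg8. Normal C-terminal processing is no better an explanation, because Toxoplasma Atg8 already ends in the glycine used for conjugation. The untagged control also excludes a cross-reacting parasite protein.

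I would also consider whether dying parasites distort the comparison, since extracellular tachyzoites lose viability over hours, while lipidation can respond within tens of minutes to a few hours. If viability fell to half, loading by viable count could put about twice as much protein in that lane. ROP5 would reveal this, however, and the ratio of lower band to total GFP-Atg8 is unaffected by loading in an unsaturated exposure. Extensive proteolysis in dead cells should also produce smaller fragments.

I would read the band as GFP-Atg8 conjugated to phosphatidylethanolamine, accumulating with starvation, and quantify it as a fraction of the two bands together. It supports an autophagic response, although it does not by itself measure flux. To settle your colleague's point directly, change the terminal glycine to alanine, which should abolish the band, or check that the band is enriched in the membrane fraction.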